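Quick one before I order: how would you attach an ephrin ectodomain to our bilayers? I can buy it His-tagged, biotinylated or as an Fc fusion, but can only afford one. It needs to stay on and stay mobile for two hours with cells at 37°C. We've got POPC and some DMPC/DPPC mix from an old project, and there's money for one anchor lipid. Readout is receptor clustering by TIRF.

I'd buy the biotinylated ephrin and biotinyl-cap-PE, and link them through streptavidin, which easily holds for two hours. Ideally, choose a single, site-specific biotin at the C terminus, as random labelling can cause crosslinking.

- Use POPC with 0.1 mol% biotin lipid. DMPC/DPPC can form gel domains near 37°C that are too small to see by TIRF, and attaching protein may encourage them.
- Block with BSA, add streptavidin at 5 µg/mL for 20 minutes, rinse well, then add 5–20 nM ephrin for 30 minutes and rinse again.
- Image in biotin-free medium and check mobility by FRAP first.

Streptavidin can pair up ephrins, so if you need strictly monomeric ligand, choose His10 with 2–4% Ni-NTA lipid in serum-free medium. His6 tends to leach off. Skip the Fc fusion, which is already dimeric and would bias clustering.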